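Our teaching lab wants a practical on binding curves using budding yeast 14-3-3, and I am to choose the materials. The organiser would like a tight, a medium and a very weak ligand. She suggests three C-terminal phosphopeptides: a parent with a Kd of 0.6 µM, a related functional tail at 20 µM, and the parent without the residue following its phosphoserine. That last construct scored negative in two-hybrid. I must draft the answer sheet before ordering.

I cannot label the deletion very weak on that evidence. Two-hybrid needs the yeast to phosphorylate the bait, and trimming beside the serine can hinder the kinase as well as 14-3-3. Two partial defects can give a negative plate. Our students will receive fully phosphorylated material and see only the binding defect.

My draft value should be the parent's Kd times roughly 3 to 25, or about 2 to 15 µM. The deletion would then be the medium ligand, and the intact relative the weakest. For a nearly flat curve, I will order unphosphorylated parent.

That scaling has little evidence behind it outside a couple of channel tails, so I will pilot everything before printing. I will use 10 nM labelled peptide and protein concentrations P from 1 nM to 100 µM, fitting signal = baseline + amplitude × P/(Kd + P).

To explain the two-hybrid result to the class, I will measure bait phosphorylation separately on a phosphate-affinity gel, beside phosphatase-treated and serine-to-alanine samples.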